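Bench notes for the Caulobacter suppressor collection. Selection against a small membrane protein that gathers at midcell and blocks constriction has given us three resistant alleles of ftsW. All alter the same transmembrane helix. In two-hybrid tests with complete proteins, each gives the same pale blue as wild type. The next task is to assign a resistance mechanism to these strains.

A full-length two-hybrid signal can look unchanged even when recruitment in native cells is gone.

1. Install each allele at the native locus, so that no wild-type FtsW can recruit inhibitor.
2. Count independently marked division rings containing fluorescent inhibitor. Check fusion integrity and abundance, because degradation also empties rings.
3. Find an inhibitor segment that localizes alone, if one exists, and repeat the two-hybrid with it, because it may expose weakened binding.
4. Measure length without inhibitor, since hyperactive cells are typically short.

Empty rings, weaker segment binding and normal length support impaired recruitment.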